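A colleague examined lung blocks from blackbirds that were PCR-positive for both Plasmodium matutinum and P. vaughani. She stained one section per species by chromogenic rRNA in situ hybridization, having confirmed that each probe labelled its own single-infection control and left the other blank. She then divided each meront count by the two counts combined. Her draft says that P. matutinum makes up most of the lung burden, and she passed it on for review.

The claim needs an independent total. A probe can pass both controls yet miss meronts in mixed infections, and dividing by the sum then favours the better-detected species. Losses vary between birds, so she should stain an adjacent section from every block with a genus-wide probe. From matching regions, she needs the densities for P. matutinum (A), P. vaughani (B) and the genus (G). Any shortfall, 1 − (A + B)/G, should be reported as unassigned and never shared out. Her conclusion stands only if A/G clearly exceeds half.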